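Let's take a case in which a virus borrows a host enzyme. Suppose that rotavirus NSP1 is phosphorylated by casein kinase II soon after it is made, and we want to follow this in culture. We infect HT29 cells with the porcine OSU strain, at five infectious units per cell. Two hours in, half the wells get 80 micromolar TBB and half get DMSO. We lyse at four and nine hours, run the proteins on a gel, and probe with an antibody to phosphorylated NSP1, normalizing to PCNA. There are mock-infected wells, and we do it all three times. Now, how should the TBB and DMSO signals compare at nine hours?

We should see a much weaker phosphorylated NSP1 band with TBB than with DMSO, relative to PCNA, and no band in the mock wells. TBB competes with ATP at casein kinase II, so NSP1 made after we add it should remain largely unphosphorylated.

We might wonder whether protein phosphorylated during the first two hours could mask the difference. However, little viral protein has been made that early, and the great majority is synthesized over the following seven hours, with the inhibitor present. By nine hours, we therefore expect the DMSO signal to have risen well above its four-hour level, while the TBB signal stays faint.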